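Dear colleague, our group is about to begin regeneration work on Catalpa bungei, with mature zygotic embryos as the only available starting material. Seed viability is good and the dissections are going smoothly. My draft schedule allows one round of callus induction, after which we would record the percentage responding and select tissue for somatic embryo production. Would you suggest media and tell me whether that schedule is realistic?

People ordinarily induce with 2,4-D and minimal cytokinin, then select friable yellow tissue, but your embryos would probably give only brown callus that fails on transfer. I would let cytokinin dominate and schedule three stages.

For induction, use MS containing 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), unlit at 25°C. Separate the seedling parts as they emerge. Around day 20, select the green, compact callus, as this is your eventual source of embryogenic tissue.

The second stage produces yellow-green callus. It calls for 16-hour days and DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA.

For the third, give that callus about 20 days on MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Going back to MS matters, since conversion is unlikely on DKW.

Budget roughly 25 explants per embryogenic callus. I cannot promise that every genotype behaves alike, so take a pilot batch all the way to embryos before committing your remaining seed.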